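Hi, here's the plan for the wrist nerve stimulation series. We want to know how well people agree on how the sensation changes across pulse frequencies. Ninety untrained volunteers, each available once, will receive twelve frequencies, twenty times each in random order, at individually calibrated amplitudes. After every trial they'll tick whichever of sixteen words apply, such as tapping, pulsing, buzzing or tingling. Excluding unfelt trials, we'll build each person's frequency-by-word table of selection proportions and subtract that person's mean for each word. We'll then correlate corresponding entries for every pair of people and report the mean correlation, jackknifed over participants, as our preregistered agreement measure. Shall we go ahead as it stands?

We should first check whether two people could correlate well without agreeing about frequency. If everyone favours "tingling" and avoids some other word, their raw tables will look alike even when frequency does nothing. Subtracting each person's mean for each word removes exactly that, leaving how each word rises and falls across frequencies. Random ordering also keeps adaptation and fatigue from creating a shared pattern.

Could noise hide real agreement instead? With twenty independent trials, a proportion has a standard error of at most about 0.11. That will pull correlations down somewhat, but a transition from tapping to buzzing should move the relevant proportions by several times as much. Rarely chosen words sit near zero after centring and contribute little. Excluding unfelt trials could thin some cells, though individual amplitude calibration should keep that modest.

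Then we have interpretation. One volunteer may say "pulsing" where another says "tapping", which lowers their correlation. How far could it fall for two people who feel exactly the same change? Suppose one switches from tapping to buzzing at the very frequency where the other switches from pulsing to tingling. After centring, each table is zero wherever the other varies, so their correlation is zero. Subtracting word means cannot move a change into another column. We don't know how often this will happen, but untrained volunteers have no agreed usage for these overlapping words, and a low result would not distinguish different sensations from different vocabularies.

What those two people share is which frequencies feel alike and which feel different. We can capture that by calculating, within each person, the Euclidean distance between word profiles for all 66 pairs of frequencies. Those distances would match perfectly in our example.

As written, we risk badly understating agreement. We should keep the sessions but preregister the mean between-person correlation of these distances, still jackknifing over participants because pairs share people. That measures agreement on the pattern of change, without proving identical sensations. The original correlation can accompany it as a measure of shared wording.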